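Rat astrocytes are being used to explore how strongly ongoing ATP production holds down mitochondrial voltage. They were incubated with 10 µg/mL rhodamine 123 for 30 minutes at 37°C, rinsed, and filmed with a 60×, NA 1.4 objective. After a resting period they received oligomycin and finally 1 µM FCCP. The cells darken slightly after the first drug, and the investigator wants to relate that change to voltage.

The light from a loaded cell is a sum, F = M + C, where M comes from mitochondria and C from dye outside them. Hyperpolarization draws dye into mitochondria and lowers C. Because concentrated mitochondrial dye quenches itself, the usual reading sets ΔM = 0, giving ΔF = ΔC.

Now let M vary. Write m and c for the fractional changes in each term, and R for the starting ratio M/C. Then

ΔF/F = (Rm + c)/(R + 1).

Take R = 10, since mitochondria dominate the light. Halving cytosolic dye gives −0.5/11. Dimming mitochondria by just 5% also gives −0.5/11. Oligomycin can cause such dimming without hyperpolarization, so F cannot distinguish the two. Replication, rescaling, and a good FCCP response leave the ambiguity intact.

We therefore need a place where R = 0, so that ΔF/F = c. The nucleus provides one, because its dye tracks the cytosol. The procedure follows.

1. Use images that resolve nuclei and mitochondria, at about 0.2 µm per pixel. Without resolved nuclei, leave the oligomycin response uninterpreted.
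2. Apply a spatial high-pass filter that keeps mitochondria and discards diffuse light.
3. Project the maximum of the filtered frames over time, revealing everywhere mitochondria have been.
4. Draw nuclear regions avoiding all those positions, since even a small intrusion makes R appreciable.
5. Measure them in the unfiltered frames and calculate N = (nuclear intensity − background)/(baseline nuclear intensity − background).
6. Verify that FCCP increases N.
7. Compare N with the filtered mitochondrial signal and F. Falling N indicates hyperpolarization. Constant N with the other two falling points to mitochondrial dimming.

Evidence for the dimming comes from insulinoma lines, so step 7 must decide whether astrocytes share it. N is semiquantitative, and comparisons between cultures depend on mitochondrial content and starting potential. Millivolts require a separate, calibrated nonquenching TMRM assay.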